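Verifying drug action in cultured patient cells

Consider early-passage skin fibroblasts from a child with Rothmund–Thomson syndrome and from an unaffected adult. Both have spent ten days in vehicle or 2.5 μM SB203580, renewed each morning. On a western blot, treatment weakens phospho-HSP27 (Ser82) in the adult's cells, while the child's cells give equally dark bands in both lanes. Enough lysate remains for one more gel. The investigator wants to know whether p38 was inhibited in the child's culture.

MK2, a direct substrate of p38, migrates more slowly once activated. HSP27 is less specific, since other kinases can phosphorylate Ser82, and in Rothmund–Thomson cells its signal may outlast p38 blockade. Spend the remaining lysate on total MK2, resolving 45–50 kDa well. If vehicle gives a doublet and treatment leaves only the lower band, p38 was inhibited and the dose should stand, whatever HSP27 shows. Without a vehicle doublet, no conclusion follows. Because this mismatch is documented in few strains, check each strain individually.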